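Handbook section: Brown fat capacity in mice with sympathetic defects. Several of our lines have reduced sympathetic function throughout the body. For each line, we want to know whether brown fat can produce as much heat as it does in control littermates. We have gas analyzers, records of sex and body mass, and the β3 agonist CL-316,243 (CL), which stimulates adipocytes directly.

1. Keep the mice awake. Pentobarbital can produce a large deficit despite normal brown fat, probably because these animals cannot sustain oxygen delivery under anesthesia. Evidence is limited, which makes step 7 essential.
2. Rear both groups near 30 °C from birth, because cooler housing recruits brown fat in controls.
3. Weigh them and record individually at 33 °C for 90 minutes, allowing them to settle without cold stress.
4. Inject saline to measure the handling response. Wait one common settling interval, chosen from pilot traces.
5. Give CL at 1 mg/kg subcutaneously and record for three hours. Subtract settled baseline energy expenditure (EE) from the mean over roughly 40–180 minutes, excluding injection spikes.
6. Fit `induced EE ~ genotype * sex + body mass` and compare genotypes within sex. Check activity, since movement also costs energy.
7. Check any deficit by respirometry of freshly digested brown fat, which needs no circulation. If respiration, depot mass, UCP1, and respiratory chain proteins are normal, look outside brown fat.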